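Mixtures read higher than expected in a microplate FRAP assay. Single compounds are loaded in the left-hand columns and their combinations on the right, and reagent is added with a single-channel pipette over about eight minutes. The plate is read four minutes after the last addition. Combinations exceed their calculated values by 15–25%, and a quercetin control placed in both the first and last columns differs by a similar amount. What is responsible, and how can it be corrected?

Unequal reaction time is almost certainly responsible. The first wells react for twelve minutes and the last for only four, and quercetin and many other phenolics keep reducing iron throughout that period. Since the identical controls differ by as much as the apparent enhancement, these data do not demonstrate synergy.

Check the direction, however. Longer incubation gives more colour, so timing explains high combinations only if reagent was added from right to left. If it was added from left to right and the right-hand control is higher, look for another positional effect, such as uneven plate temperature or drifting dispensed volume. Reading a plate filled with one fully developed FRAP solution will reveal any reader bias.

Add prewarmed reagent with a multichannel pipette or injector, mix briefly, and incubate at a uniform 37 °C. With only a single-channel pipette, work in small timed blocks so that every well is read at the same age. A kinetic run to 30 minutes will show where the signal changes slowly enough for small delays to be unimportant.

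Repeat with each mixture beside its components, randomising these groups across the plate, and keep all blank-corrected readings within the linear range. Quercetin controls on both sides should agree within about 5% before any remaining excess is interpreted.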